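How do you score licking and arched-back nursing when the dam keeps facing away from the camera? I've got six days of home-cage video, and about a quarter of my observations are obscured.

Score the two separately. Arched-back nursing is usually recognisable from behind by her raised back and splayed hindlegs. Count licking only when you can see rhythmic head bobbing directed at a pup, since self-grooming looks similar.

1. Watch 5 to 10 seconds around every sample point, using the same window throughout.
2. Code each behaviour as present, absent or unscorable, and report percentages of scorable observations.
3. Compare obscured rates across groups and light phases. Hidden observations are mostly on the nest, so also express licking per scorable on-nest observation.
4. Have a blinded second scorer check 15 to 20%, aiming for kappa above 0.8.

Losing a quarter is usually tolerable over six days if groups are similarly affected. Next time, put a mirror behind the cage.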